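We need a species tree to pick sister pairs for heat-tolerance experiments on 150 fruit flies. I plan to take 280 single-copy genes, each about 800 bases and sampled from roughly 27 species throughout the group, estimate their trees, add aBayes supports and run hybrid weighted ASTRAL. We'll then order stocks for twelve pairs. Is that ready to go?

Your plan applies a standard choice to data in which most possible observations are absent. Defaults earn their place under particular conditions, and once coverage drops far enough, the runner-up may overtake the favourite.

Here each gene omits 82% of the flies. If the favourite suffers, some apparent sisters will not be sisters, and you will spend your rearing effort on the wrong comparisons.

I would revise the last computational step. Hybrid weighted ASTRAL is the right pick for scattered absences up to about 60%, but near 80% it can be less accurate than unweighted ASTRAL-III. The evidence is slim, the exact crossover hasn't been located, and the mechanism is unknown. Pattern matters too: genes limited to particular clades would favour support-weighted ASTRID, whereas yours are dispersed.

For your coverage, run Asteroid and unweighted ASTER together with ASTRAL-III. Save the gene trees before adding supports and use those copies, because that step can arbitrarily resolve polytomies among identical sequences. List the sister pairs from each species tree, set aside any that conflict, and order your twelve from those on which all three agree.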